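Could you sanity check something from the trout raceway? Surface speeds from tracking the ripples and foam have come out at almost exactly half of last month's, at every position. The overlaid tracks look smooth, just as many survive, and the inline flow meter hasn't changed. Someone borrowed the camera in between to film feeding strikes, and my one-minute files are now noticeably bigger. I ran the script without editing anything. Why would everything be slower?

The camera was almost certainly left at twice the frame rate, say 60 instead of 30 frames per second, while your script still assumes the old value. The foam then moves half as far between frames, so every speed halves while the tracks stay smooth. Filming feeding strikes is a natural reason to raise the rate, and the extra frames explain the bigger files.

Compare an old and a new file in MediaInfo or ffprobe, looking at frame rate, frame count and resolution. One real minute contains about 1,800 frames at 30 per second, or 3,600 at 60.

- If the rate has doubled, enter the new value and rerun, or multiply the speeds by the new rate divided by the old. There is no need to refilm. Adjust anything defined in frames too, such as smoothing windows and minimum track length. Analysing every second frame with the old settings gives the closest comparison with last month.
- If the reported rate is unchanged, check for slow motion mode, which can store the playback rate instead of the capture rate. A minute of filming would then play for two. Filming a stopwatch for ten seconds and counting the frames gives you the true rate.
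- If the timing really is the same, measure the raceway's width in pixels in both videos. A wider zoom or more distant mounting would also reduce the speeds, and would need a new scale calibration. This is worth checking anyway, since the camera has been moved.

To confirm the corrected speeds, time a small float over a few measured metres, three or four times, and compare it with the tracks along the same line.

For future runs, have the script read the frame rate from each file and warn you if the rate or resolution changes. Check the shutter speed and focus as well, as the borrower may have altered both.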